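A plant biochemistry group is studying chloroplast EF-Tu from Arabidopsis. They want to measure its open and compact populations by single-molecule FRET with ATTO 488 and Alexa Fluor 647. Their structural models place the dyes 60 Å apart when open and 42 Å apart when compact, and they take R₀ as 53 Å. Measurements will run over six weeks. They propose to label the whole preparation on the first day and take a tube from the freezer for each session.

**1. Where should the states appear, and what could confuse them?**

Using E = 1/[1 + (R/R₀)⁶] gives about 0.32 for open and 0.80 for compact protein. Labeled EF-Tu can unpredictably develop another population at 0.9–1 after thawing, even if flash-frozen in 25% glycerol, and this can merge with the compact peak. An artifact fraction f changes a true compact fraction p to f + (1 − f)p. Hypothetically, 20% artifact would turn 25% compact into 40%.

**2. How should they prepare the samples?**

Above all, they should measure protein that has never been frozen since labeling. They should label small batches shortly before each session, ideally from recent purifications. Anything already labeled should be split into a working portion, kept dark on ice and measured promptly, and a frozen backup.

Before every measurement, they should incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C, checking that the plant protein tolerates this. They then dilute to 50–100 pM in buffer with 1 mM nucleotide and 0.1 mg/mL BSA. Measuring straight after GDP addition can overstate the compact fraction, possibly through contaminating GTP. Never-frozen samples with GDP and with a nonhydrolyzable GTP analog provide the reference histograms.

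**3. When can they trust a result?**

Every session and every thawed aliquot should begin with the GDP control, since mostly open protein best reveals false high FRET. They should select doubly labeled molecules and compare the fraction above 0.9 with the reference. An increase larger than the variation among fresh replicates calls for new labeling. Trimming those bursts would also remove genuine compact molecules. The analog must still shift the population toward compact, and findings should hold across at least three measurements from two purifications.

The evidence comes from one protein and dye pair. The artifact's cause, frequency and size are unsettled, as are protection by nucleotide and unfrozen shelf life. If thawed chloroplast protein repeatedly matches fresh material, they can reasonably freeze it.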